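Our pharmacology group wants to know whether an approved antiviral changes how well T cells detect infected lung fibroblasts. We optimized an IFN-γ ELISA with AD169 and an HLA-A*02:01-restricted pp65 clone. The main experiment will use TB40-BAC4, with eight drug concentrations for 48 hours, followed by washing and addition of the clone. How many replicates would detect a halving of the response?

Establish that the vehicle wells have a response to halve before choosing replicate numbers. On this schedule they may equal uninfected wells, making the drug look harmless to recognition whatever it does. Your optimization probably benefited from AD169's unusually large pp65 delivery. Although TB40-BAC4 lacks US2, US3 and US6, its US11 appears sufficient when pp65 is scarcer, even in IFN-γ-treated cells.

Run a drug-free plate containing uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected fibroblasts from one line. Verify infection with IE-1 staining, leave the TB40-BAC4 supernatants undiluted, and compute (infected − uninfected) / (peptide-loaded − uninfected).

Experience is inconsistent across labs, and pp65 responses are possible, notably with engineered effectors present throughout infection. If your value is near zero, vary addition time, virus dose and effectors individually with the same stock. Alternatively, try a C*07:02-restricted IE-1 clone on fibroblasts carrying that allotype, accepting that it reports on another antigen. Base your replicate calculation on the signal and variance of the condition that works.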